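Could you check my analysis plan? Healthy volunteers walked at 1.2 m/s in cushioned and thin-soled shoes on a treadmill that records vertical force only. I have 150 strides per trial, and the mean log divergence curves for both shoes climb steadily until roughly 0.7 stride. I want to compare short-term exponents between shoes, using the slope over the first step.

Go ahead with the one-step fit. Fixed windows cause trouble when they cover different portions of the curves being compared. That happens when vertical force, which bends at about 0.5–0.75 stride, shares a window with centre of pressure, which keeps rising for 1.5 strides or more.

You have a single signal, and one step falls inside its rise for both shoes. Regress mean log separation on time from 0 to 0.5 stride in each trial, report the slope per stride along with the window, and compare the shoes within participants.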